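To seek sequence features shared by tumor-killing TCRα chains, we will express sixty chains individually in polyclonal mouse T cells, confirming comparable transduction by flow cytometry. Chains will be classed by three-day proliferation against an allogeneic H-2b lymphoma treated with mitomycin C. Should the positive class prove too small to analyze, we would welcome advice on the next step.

Reviewer's comment: Uneven gene delivery is the obvious concern, but your cytometry covers it.

My concern is that class membership depends on an indirect response. Where a signal has requirements of its own, genuine activity can go unreported. In plant roots, a fluorescent sensor can fail to move to membranes even when its target lipid rises greatly, possibly because native proteins outcompete it.

Here the signal is proliferation, which probably needs costimulation that the lymphoma barely provides. Screening against tumor alone can miss about half the killers, shrinking your positive class and contaminating your negative one.

Before enlarging the library, screen it in parallel against tumor and mitomycin-treated H-2b splenocytes, using 300,000 splenocytes per 100,000 responders for 72 hours and responder-strain controls. Advance chains passing either assay. Then assign classes by killing of untreated fluorescent lymphoma, at 2:1 for 24 hours, against control T cells and a syngeneic tumor. Test chains that fail both screens for killing too, before using them as negative examples.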